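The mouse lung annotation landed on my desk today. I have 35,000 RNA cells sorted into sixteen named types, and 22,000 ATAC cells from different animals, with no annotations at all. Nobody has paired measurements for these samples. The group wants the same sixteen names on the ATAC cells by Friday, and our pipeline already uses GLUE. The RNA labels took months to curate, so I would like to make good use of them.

First, I must finish the integration before letting those labels in. I will train standard GLUE on gene counts and peak counts with its peak–gene graph, freeze the coordinates, and give each ATAC cell the commonest name among its thirty nearest RNA neighbors.

My instinct was to add a cross-entropy term for the sixteen types. But that usually buys no transfer accuracy, and for GLUE I should predict a loss, even among types both datasets contain. Perhaps the space bends toward expression differences that accessibility lacks, though that explanation is untested. The extra term could also make a population missing from my reference look confidently assigned.

Could lung be an exception? Possibly. To find out, I would compare models with and without the term under matched seeds and readout, tuning and scoring on separate animals. The score would have to be balanced accuracy on independently annotated ATAC cells, and I have none. A prettier RNA plot cannot substitute for them. I will keep the default and flag split votes for manual inspection.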